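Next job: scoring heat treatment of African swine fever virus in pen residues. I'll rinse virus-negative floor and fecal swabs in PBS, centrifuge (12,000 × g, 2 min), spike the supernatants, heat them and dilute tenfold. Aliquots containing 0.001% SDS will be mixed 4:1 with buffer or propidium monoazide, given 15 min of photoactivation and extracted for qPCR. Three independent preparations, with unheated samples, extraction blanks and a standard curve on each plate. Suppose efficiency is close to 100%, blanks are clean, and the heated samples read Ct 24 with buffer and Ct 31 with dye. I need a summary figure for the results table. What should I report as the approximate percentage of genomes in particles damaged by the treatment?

Report approximately 99% of genomes as being in damaged, dye-accessible particles.

At close to 100% efficiency, each cycle represents a twofold difference in template. The shift is 31 − 24 = 7 cycles, so the dye leaves 1/128 of the signal, or about 0.8%. The remaining 99.2% was suppressed, a reduction of about 2.1 log10. The buffer and dye aliquots get the same dilution and extraction, so those factors cancel.

Could swab residues, helped by SDS, be letting dye into intact virus and inflating that figure? It is unlikely under these conditions. The rinses are clarified and diluted tenfold before meeting the dye, and the final SDS concentration is 0.0008%, far below the levels normally used to dissolve membranes. The virus also has several protective layers around its DNA. Any background entry would show in the unheated samples already on each plate, and it would have to be large to matter. Even if a full cycle of the shift were unrelated to heating, the result would still be about 98%, and two cycles would leave about 97%.

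The table entry is "Genomes in damaged particles: approximately 99% (ΔCt = 7)", with the spread across the three preparations and the unheated ΔCt alongside. The column heading should say that this is particle integrity measured by PMA-qPCR, since that is the quantity the calculation gives.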